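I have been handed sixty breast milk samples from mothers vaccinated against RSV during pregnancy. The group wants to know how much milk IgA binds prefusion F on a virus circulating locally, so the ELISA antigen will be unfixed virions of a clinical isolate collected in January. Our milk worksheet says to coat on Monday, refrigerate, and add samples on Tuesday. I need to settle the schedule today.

What will be on the plate by Tuesday? Many RSV clinical isolates keep worse at 4 °C than at 20 °C, and a sensitive one can lose much of its prefusion signal in a day. Total F would look normal, so I would probably blame low readings on the milk.

I will start with one to two hours of coating in PBS at a controlled 20 °C, then block and add milk straight away. Prefusion F fades at that temperature too, so speed matters.

Before spending samples, I will compare both temperatures at baseline, my coating time, 12 hours and 24 hours. Triplicate wells get prefusion-specific AM22, giving P, and matching wells get palivizumab, giving total F, T. After subtracting background, I will divide P/(P + T) by its baseline value and pick the best retention with adequate T. Both antibodies will go on every milk plate.

The conformational evidence is thin and concerns suspended virus, and my coating recipe is only a starting point. The refrigerator goes back on the worksheet only if this isolate tolerates it.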